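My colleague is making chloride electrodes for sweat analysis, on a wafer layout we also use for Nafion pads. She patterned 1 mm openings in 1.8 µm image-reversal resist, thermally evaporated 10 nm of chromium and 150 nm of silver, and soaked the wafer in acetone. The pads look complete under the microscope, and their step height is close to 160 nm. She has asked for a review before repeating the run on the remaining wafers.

Her process is sound, and she should keep the resist she has.

A margin of about ten over the final film deserves suspicion when the coating is cast from a dilute liquid. Spun Nafion, for example, is hundreds of times thicker wet than dry, so it may cover shallow resist until it has formed an unbroken skin. Wells 15–20 µm deep are then used to help the pads separate during drying.

This silver came from a thermal evaporator. No liquid layer ever stood above the walls, so 160 nm is the right thickness to compare with 1.8 µm, and the clearance is ample. Sharing a layout with Nafion devices changes nothing. The complete pads and expected step height can be taken at face value.

For the remaining wafers, she should follow the same sequence.

1. Clean and dehydrate each wafer, then coat and soft-bake the resist at the existing settings.
2. Carry out the pattern exposure, reversal bake, flood exposure and development. Hold the reversal temperature steady between wafers, because it affects the undercut.
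3. Check that the openings are clear, and descum briefly if they are not.
4. Deposit the chromium and silver in one pump-down, close to normal incidence, keeping the substrate cool.
5. Leave the wafer in covered acetone until the surplus metal releases, helping it along with a gentle stream from a pipette.
6. Rinse in clean acetone and then isopropanol before drying with nitrogen. Avoid oxygen plasma at this stage, since it oxidises silver.
7. Record step heights at the centre and edge of the wafer, look for flakes or raised borders, and probe adjacent electrodes for shorts.

Wafers that pass these routine checks can go on to have the silver surface converted to silver chloride as usual.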